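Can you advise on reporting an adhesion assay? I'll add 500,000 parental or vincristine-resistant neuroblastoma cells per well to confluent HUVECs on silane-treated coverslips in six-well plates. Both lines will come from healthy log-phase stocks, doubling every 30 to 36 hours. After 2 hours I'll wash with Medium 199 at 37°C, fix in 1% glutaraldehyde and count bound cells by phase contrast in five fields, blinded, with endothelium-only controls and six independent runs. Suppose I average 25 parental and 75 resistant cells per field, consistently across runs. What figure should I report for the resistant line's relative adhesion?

Let's start with what has to cancel when we divide 75 by 25. Both lines have the same input, well area, endothelium, incubation and wash, so we need to look for something else that differs between them.

Growth is one candidate, since dividing cells would raise our counts. With doubling times of 30 to 36 hours, two hours adds only about 4 to 5%. Even if we put the lines at opposite ends of that range, their ratio shifts by less than 1%. To create a threefold difference, the resistant line would need about 1.6 extra doublings during the assay, so we can dismiss that.

We might also mistake rounded endothelial cells for tumour cells under phase contrast. That error adds to both counts, so it wouldn't cancel. For example, two false cells per field would make the true ratio 73 over 23, or about 3.2. But a healthy confluent monolayer is flat, newly attached tumour cells are mostly round and bright, and our endothelium-only wells measure this background directly. We should expect little correction, and can subtract whatever they show.

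So we report threefold adhesion relative to the parental line, or 300% of parental, which is a 200% increase. We calculate the ratio within each run, give the confidence interval across the six runs alongside the counts of 75 and 25 per field, and describe it as adhesion to HUVECs after two hours and washing.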